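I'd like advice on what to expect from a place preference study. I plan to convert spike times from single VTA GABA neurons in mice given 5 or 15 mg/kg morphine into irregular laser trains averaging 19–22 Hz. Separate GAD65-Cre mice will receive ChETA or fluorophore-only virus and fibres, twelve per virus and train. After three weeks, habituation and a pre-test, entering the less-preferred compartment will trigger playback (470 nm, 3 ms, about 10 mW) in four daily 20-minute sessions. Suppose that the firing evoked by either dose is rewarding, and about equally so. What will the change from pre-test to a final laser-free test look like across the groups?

Rewarding playback should build an association with the paired compartment that persists without the laser. Fluorophore controls receive the same light, but should shift only slightly, because a side chosen as less preferred tends to gain some time on retesting.

Might any irregular train be rewarding? That is unlikely, since driving VTA GABA neurons generally inhibits dopamine cells and tends to be aversive. It also bears only on claims of pattern specificity and would not alter your predicted comparison.

Expect both ChETA groups to gain clearly more time on the paired side than their controls, and by similar amounts for the 5 and 15 mg/kg trains. That means a virus effect, with little train effect or interaction.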